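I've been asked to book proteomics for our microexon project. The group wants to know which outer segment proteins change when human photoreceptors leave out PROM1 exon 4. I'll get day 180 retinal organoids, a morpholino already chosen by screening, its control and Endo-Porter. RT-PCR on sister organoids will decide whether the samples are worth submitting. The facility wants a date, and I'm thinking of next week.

Next week is too soon. Skipping here takes four weeks to build, so I could reject useful samples or be tempted into toxic doses. I'll give 10 µM morpholino with 6 µM Endo-Porter weekly, treat age-matched controls alike, and check lactate dehydrogenase release against untreated organoids. I won't count on one washed-out dose, since the rise might need continued uptake from the medium. The evidence comes from just one line and oligo, so I'll confirm skipping by RT-PCR before submitting. I'm booking the facility for after a week 4 harvest.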